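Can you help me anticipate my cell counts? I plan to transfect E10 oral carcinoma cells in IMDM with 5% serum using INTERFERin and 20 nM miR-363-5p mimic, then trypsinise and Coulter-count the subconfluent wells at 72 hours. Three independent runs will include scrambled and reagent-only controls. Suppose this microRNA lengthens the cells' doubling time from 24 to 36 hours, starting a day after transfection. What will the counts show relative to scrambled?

A Coulter counter registers particles by the electrolyte they displace, so it measures cell number independently of metabolism. Scrambled cells double three times in 72 hours, increasing eightfold. Mimic-treated cells double once in the first day and 1.33 times thereafter, increasing about fivefold.

Incomplete delivery could dilute this difference. If 80% of cells respond, the count becomes 70% of scrambled, and even 50% responding gives about 81%. Shrinking the deficit below 10% would require delivery to only about a quarter of the cells, which is unlikely for a small RNA at 20 nM with INTERFERin in an adherent carcinoma line.

Transfection toxicity could imitate slower growth by detaching cells, but scrambled wells receive the same reagent and RNA load, so shared losses largely cancel. An inactive mimic would give counts near scrambled, and subconfluence prevents crowding from concealing a difference.

The mimic wells should therefore contain about 63% as many cells as scrambled, a reduction of roughly 37%, or slightly less if some cells escape transfection. Reagent-only counts should be close to scrambled.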